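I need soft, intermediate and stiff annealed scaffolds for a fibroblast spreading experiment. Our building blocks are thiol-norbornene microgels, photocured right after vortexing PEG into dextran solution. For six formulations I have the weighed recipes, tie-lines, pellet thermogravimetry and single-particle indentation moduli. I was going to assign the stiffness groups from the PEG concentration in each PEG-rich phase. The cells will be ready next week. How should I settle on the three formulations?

The usual approach ranks batches by their PEG-rich endpoints, but those describe equilibrium and can put your groups in the wrong order. Vortexing seems to partly blend the phases, and immediate curing preserves that state. Pellet polymer content therefore rises roughly linearly with overall PEG concentration, P.

First plot your pellet polymer fractions against P and fit a line with an intercept. Set aside any batch that stood a long time before curing, because waiting raises polymer content.

For stiffness you also need the dextran-rich to PEG-rich volume ratio, VR = [(Pt − P)/(P − Pb)] × (1.0/1.1). Pt and Pb are the PEG concentrations in the PEG-rich and dextran-rich phases, and the last factor is their approximate density ratio. Regress modulus on P and VR, expecting it to rise with P and fall with VR. Omit each formulation in turn and see how well you predict it.

Choose three well-separated candidates, ideally spanning twofold in P. The supporting evidence is narrow and particle moduli scatter widely, so confirm their order by scaffold rheology before seeding.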